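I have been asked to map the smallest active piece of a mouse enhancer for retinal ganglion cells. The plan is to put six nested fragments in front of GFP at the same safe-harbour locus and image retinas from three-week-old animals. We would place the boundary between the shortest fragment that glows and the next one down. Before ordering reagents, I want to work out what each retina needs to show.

My boundary will rest on a dark retina, and darkness only speaks to the fragment if the ganglion cells are there and normal. In adult flies carrying synthetic Kenyon cell enhancers, reporter-negative lines can lack the cell marker Dachshund too. Those cells might be absent or altered, though a poor stain or low marker expression could also account for it. For mouse retina, that is a reason to look, and an extra antibody costs little.

I'll stain each dark line together with a glowing line and the parental strain for GFP, nuclei and the ganglion cell marker RBPMS. I'll image through the whole ganglion cell layer and compare it with the controls, repeating the stain if they label poorly.

Normal, marked cells without GFP will let me say that the fragment has no detectable activity at three weeks. If both signals are missing in a sound stain, I'll leave that fragment inconclusive and try an outcrossed or independent line. I'll order the antibody now and commission no extra mice unless I confirm that the marker is missing.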